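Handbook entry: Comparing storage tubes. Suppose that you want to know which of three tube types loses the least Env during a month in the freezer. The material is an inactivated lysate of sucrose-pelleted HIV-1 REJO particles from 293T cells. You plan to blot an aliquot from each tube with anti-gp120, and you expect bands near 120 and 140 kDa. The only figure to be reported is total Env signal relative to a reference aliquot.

This doublet needs care when a result depends on which band is cleaved. In REJO from 293T cells, an anti-gp41 cocktail stains neither band, although the gp41 antibody 2F5 weakly stains the upper one, which probably contains uncleaved gp160. Here, however, you are reporting total Env. Both bands belong in that total whatever their cleavage state, so the ordinary blot is sufficient.

1. Load equal volumes from each tube beside the reference aliquot. Adjusting the loads to equal protein could hide the loss you want to measure.
2. Include a dilution series of the reference, because densitometry is only useful where the signal tracks the amount loaded.
3. Probe with anti-gp120 and choose an exposure that saturates neither band, since saturation would shrink the differences between tubes.
4. Subtract background and add the two bands in each lane. Renaming either band would leave this sum unchanged, so a 2F5 blot is unnecessary.
5. Divide each sum by the reference sum to put the tubes on one scale, and choose the tube with the highest recovery.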